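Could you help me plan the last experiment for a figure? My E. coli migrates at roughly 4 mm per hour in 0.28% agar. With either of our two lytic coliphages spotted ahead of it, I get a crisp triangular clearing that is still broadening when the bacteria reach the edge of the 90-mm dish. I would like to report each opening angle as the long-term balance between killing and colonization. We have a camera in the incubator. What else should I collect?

Reporting those angles as a lasting balance could turn a passing stage into your main conclusion. The cleared triangle retains attractant, which can steer both flanks inward until only a thin, traveling infection remains. More small dishes would miss this, so your priority is distance.

1. Passage cells from the leading edge until migration speed stops changing. Otherwise faster mutants may warp the outline.
2. Pour 24-cm plates with your current agar. Start the bacteria near a corner, spot phage about 2 cm ahead, and add mineral oil to limit evaporation.
3. Titrate each phage separately, since transport may require anywhere from a few particles to many thousands.
4. Record for about 48 hours, which gives roughly 19 cm of travel at your speed. Continue if the gap is still changing and room remains.
5. Subtract successive images and measure the gap at the front, excluding lysis that develops behind it.

Claim a steady state only if the width plateaus and the infection keeps pace with the front. Limit that claim to days on uniform agar, since this does not test resistance evolution.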